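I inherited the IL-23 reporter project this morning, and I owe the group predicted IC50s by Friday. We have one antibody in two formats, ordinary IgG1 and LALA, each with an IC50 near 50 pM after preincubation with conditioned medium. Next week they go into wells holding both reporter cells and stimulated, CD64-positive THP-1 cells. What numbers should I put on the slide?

I should write about 50 pM for the wild type and about 500 pM for LALA, allowing 250-1,000 pM. My instinct was to leave LALA unchanged and credit the wild type with a gain. But preincubation gave both a head start, which disappears when fresh cytokine keeps arriving from neighboring cells. Catching it at the source through CD64 seems only to win back that lost ground. These estimates rest on one cytokine and one producer line, so I will test them with twelve threefold dilutions from 100 nM.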